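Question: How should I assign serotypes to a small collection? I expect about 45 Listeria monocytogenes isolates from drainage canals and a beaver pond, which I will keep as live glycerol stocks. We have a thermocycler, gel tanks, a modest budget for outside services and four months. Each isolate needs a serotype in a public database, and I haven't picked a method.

Best answer: With that equipment you will be drawn to the standard five-target PCR. Notice that it infers identity from associated markers, and that your material lies well away from the familiar strains behind its key. In new territory, a supposedly exclusive marker often picks out strangers too. A genetic label for touch-sensing Merkel cells in mouse skin can mark mostly other cells in the mouth, and their responses then get credited to Merkel cells.

Your strangers would be canal and pond strains filed under 1/2b, leaving 4b and 1/2a underrepresented in a database that others trust. Which strains do this is a matter of record. The pattern prs plus LMOf2365_2059 alone arises in ST782, a 4b clone without LMOf2365_1900, and in some 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both turn up in surface water. Reruns won't help, because the bands are correct.

So screen by PCR, but keep profile and serotype in separate columns. Spend your budget on the apparent 1/2b isolates. Either send live cultures for full O and H serology, or sequence them and see which serotyped references their core genomes cluster with. Ignore the software's PCR-serogroup call, which reads the same markers again.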